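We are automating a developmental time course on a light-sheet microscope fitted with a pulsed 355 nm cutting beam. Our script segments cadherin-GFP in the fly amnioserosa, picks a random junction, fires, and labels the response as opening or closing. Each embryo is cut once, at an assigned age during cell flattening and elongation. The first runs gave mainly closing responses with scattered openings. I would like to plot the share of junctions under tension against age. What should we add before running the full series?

Each response comes from everything inside the beam's damage zone, whichever microscope records it. As amnioserosa cells flatten and overlap, their nuclei can extend beneath junctions, including those of adjacent cells. Random targeting will sometimes hit one, and hits are associated with opening. Your curve could therefore track how often a nucleus is in the way at each age.

The essential addition is a nuclear channel, such as histone-RFP. Build the run around it.

1. Measure the reach of damage in pilot shots and use it as an exclusion margin.
2. Have the script acquire both colours through the nuclear layer just before firing, and reject sites above any nucleus or within that margin.
3. Acquire another stack afterwards. Have someone score nuclear damage without seeing the movement, and report those shots separately.
4. Compute particle image velocimetry from 3 µm projections at one second before and five seconds after the shot. Try 3 µm interrogation and 6 µm search windows, removing the smallest tenth of vectors.
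5. For each vector v at p, with the shot at c, evaluate cos θ = v·(c−p)/(|v||c−p|). Angles under 90° are inward. Export each embryo's speeds and inward fraction.
6. Include unfired embryos, which should barely move, and a known tensed tissue, which should open over the same interval.
7. Deliberately target some junctions over nuclei and tabulate direction against hits. The link is only a correlation of uncertain frequency, so check it on your instrument.

Mark the openings already collected as unexplained and possibly artefactual. Consider tension only at ages where opening persists with intact nuclei.

Before calling closure compression, compare straight, curved and tricellular sites and inspect live cross sections for bulging. Ablated cells can lose their microtubules within a minute, letting neighbours push in, and a five-second measurement cannot exclude leakage or wound contraction.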